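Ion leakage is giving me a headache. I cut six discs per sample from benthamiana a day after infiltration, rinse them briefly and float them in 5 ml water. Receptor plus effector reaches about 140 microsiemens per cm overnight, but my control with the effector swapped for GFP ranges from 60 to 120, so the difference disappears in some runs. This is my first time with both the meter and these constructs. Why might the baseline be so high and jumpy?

My first suspect is the brief rinse, which leaves variable amounts of electrolyte from cut cells and infiltration buffer. Float the discs in plenty of deionised water for 30 to 60 minutes, then transfer them to a fresh 5 ml. Use a sharp borer, avoid veins and syringe marks, and read at 0, 2, 4, 8 and 24 hours, subtracting the starting value.

If the baseline stays high, there are three other likely causes:

- The receptor may be autoactive. If receptor plus GFP leaks more than GFP alone at the same total OD, lower the receptor OD600 to about 0.1 or use a weaker promoter. If that fails and it is an NRC-dependent receptor from another species, it may be activating benthamiana's own NRC helpers. Try nrc2/3/4 knockout plants, co-delivering a working NRC from the receptor's species that stays quiet with receptor plus GFP.
- The infiltration may be damaging the tissue. If GFP alone leaks much more than buffer, keep total OD near 0.4 and check for stressed plants.
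- The measurement may be unreliable. Water blanks should read below about 5 µS/cm. Calibrate with an 84 µS/cm standard, rinse between samples, and check that 5 ml fully covers the electrodes.

One run with those controls should separate them. Use four to six plants, with test and control on the same leaf. Afterwards, boil the samples in capped tubes, cool to room temperature, and express leakage as a percentage of that total. Leave a few patches uncut for five days as well, since an autoactive receptor often shows itself visibly.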